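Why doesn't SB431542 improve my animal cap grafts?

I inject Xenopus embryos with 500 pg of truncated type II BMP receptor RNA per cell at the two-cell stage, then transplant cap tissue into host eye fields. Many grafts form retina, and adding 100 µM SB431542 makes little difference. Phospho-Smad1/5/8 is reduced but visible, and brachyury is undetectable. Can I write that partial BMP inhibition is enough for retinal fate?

Not yet, because your RNA may already have done the drug's job. That receptor can strongly inhibit Activin/Nodal–Smad2 despite substantial residual BMP activity, and inhibiting both encourages retina. Missing brachyury is no reassurance, since Smad2 inhibition also lowers it.

Work downward through 250, 125, 60 and 30 pg, retaining your current dose, uninjected caps and an SB431542-only control. Probe stage 15 lysates for phospho-Smad2 as well as phospho-Smad1/5/8. The former is faint, so use phosphatase inhibitors and 20–75 µg per lane. For each, calculate (treated phospho-Smad/loading) ÷ (control phospho-Smad/loading), and confirm unchanged total Smads.

Reject every dose that pushes phospho-Smad2 below normal control scatter. Repeat your grafts, with and without SB431542, at the remaining dose that inhibits BMP most. You may have none left, in which case switch inhibitors or call it dual inhibition. Findings differ between labs, so verify this yourself, ideally in three clutches.

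Outside frog caps, test retinal yield with and without Activin/Nodal inhibition first. Continuous dual blockade can lower eye-field transcripts in adherent human embryonic stem cells.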